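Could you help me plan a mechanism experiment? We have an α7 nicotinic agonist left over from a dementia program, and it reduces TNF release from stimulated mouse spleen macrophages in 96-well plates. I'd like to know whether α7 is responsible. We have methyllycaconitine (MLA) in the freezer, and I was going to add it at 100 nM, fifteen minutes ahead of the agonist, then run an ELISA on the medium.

Go ahead with MLA. Its weakness arises when injections must block brain receptors: occupancy can stay below a fifth, so you would choose a verified, nearly saturating blocker like NS-6740. Your macrophages meet MLA directly in the well.

Cross vehicle or a submaximal agonist concentration with vehicle or MLA, and test the interaction across independent cell preparations. Lost TNF suppression supports α7 involvement, while unchanged suppression argues against it. Results with MLA differ among labs, so check that it reverses a known α7 agonist on the same plates.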